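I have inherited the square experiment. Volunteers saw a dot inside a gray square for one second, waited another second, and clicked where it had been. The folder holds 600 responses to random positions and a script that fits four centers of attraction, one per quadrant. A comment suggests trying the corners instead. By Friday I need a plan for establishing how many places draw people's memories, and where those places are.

I need to estimate the whole density by serial reproduction. The script can undercount as well as misplace attractors, and moving its centers to the corners leaves four untested. I'll start 500 chains at random positions and pass each response to someone new for about 20 rounds, continuing until the distribution settles. That accumulates weak shared biases. I expect graded structure near edges and vertices. I'll smooth at 0.025 of image size, keep peaks that survive split halves and other widths, and report any count with its viewing time and smoothing.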